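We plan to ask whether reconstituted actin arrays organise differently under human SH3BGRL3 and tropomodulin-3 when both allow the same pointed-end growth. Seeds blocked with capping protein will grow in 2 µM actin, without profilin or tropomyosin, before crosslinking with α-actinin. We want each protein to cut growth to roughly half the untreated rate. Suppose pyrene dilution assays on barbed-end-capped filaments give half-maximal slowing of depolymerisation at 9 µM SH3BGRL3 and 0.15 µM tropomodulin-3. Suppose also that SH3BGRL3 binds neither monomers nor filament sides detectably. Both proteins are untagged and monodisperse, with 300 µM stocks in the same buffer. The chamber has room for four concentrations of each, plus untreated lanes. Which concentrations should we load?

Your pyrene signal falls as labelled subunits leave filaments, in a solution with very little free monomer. The midpoints therefore tell you how much protein keeps subunits from leaving. Does the same amount keep new ones from arriving? It need not, because covering a docking surface and anchoring a terminal subunit are different jobs. Growing ends also carry ATP or ADP-phosphate actin, while shrinking ends expose mostly ADP-actin. Excluding monomer and side binding removes neither difference, so 9 µM cannot safely be read as an affinity for your growing ends.

Deduction only warns that the doses may not transfer. Where they actually fall is a matter of measurement, and the elongation data so far are sparse. Tropomodulin-3 behaves much alike in both directions, whereas SH3BGRL3 typically needs only tens of nanomolar to halve growth. Either explanation above is possible, and neither is established. You can see the gap quickly by growing capped seeds in 2 µM pyrene actin with SH3BGRL3 from 3 nM to 10 µM.

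Load SH3BGRL3 at 10, 30, 100 and 300 nM, and tropomodulin-3 at 0.05, 0.1, 0.2 and 0.4 µM. Do that quick titration before using the chamber, and choose the matched pair by length gained per seed before crosslinking. I am fairly confident that each range contains the half-speed dose.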